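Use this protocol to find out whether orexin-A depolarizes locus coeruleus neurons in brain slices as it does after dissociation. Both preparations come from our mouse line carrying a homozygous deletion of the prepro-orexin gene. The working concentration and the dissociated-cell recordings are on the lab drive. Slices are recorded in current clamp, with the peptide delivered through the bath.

Tissue that makes a modulator can saturate its own response and mask an added dose. These mice make no orexin, so there is no production to suppress, and the ordinary comparison is appropriate.

1. Record a stable baseline between spikes, so that drift is not mistaken for a response.
2. Apply the working concentration, allowing time for it to penetrate the slice.
3. Subtract baseline from the potential at fixed times, so that slices, vehicle controls and dissociated cells can be compared.
4. If the responses differ, examine peptide access, synaptic input and dissociation effects, because those still differ between preparations.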